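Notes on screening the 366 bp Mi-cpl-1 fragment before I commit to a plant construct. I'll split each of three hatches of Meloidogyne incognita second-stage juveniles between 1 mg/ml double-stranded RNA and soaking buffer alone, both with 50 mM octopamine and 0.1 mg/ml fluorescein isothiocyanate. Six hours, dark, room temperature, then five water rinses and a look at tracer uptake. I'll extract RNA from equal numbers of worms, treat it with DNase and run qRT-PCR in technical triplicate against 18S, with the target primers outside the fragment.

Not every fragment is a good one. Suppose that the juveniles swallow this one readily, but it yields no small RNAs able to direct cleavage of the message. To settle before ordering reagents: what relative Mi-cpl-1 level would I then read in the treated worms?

Swallowing the fragment won't remove any message without cleavage-competent small RNAs, so a lower reading would need another cause.

One candidate is nonspecific stress from concentrated RNA, which your buffer control lacks. At 1 mg/ml, a 366 bp duplex is roughly 4 µM, or 3 mM in phosphate, a small osmotic addition beside the 50 mM octopamine in both arms. It could occupy the RNAi machinery or affect behaviour, but mimicking a twofold knockdown would require Mi-cpl-1 to halve relative to 18S within six hours. Even with a three-hour message half-life, transcription would have to fall by roughly two-thirds throughout. Nothing here suggests such a strong response.

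Carryover is the other candidate, since each 100 µl of soak contains 100 µg of duplex, against roughly a microgram or less of worm RNA. However, five rinses at roughly tenfold each leave only about a nanogram free, and your primers cannot amplify the fragment, including any that was swallowed.

You should read a relative Mi-cpl-1 level of about 1.0, or 100% of the buffer control within ordinary qPCR scatter, despite good fluorescein uptake. The screen would correctly identify this fragment as ineffective.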